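Chemically stimulated horse blood, mixed with a light-emitting probe, glows brightest after nearly an hour. Several other mammals peak within fifteen minutes, for reasons unknown and possibly procedural. A recording timed for them cuts off the horse's immune response while it is still climbing.

Likewise, some rats taking nicotine favor the drug lever only later in training, possibly because doses then cost more presses. Early scoring counts them as failures. Both measurements close before the slower subjects have shown what they can do.

**Worked case**

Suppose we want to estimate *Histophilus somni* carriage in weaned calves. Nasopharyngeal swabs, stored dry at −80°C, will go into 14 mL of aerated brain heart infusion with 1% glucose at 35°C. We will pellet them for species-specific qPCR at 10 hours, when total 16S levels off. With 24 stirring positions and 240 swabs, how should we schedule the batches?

Any timetable will inherit an endpoint taken from the community's quickest members, and such endpoints record lateness as weakness. The total 16S plateau corresponds to the borrowed recording window, and *H. somni* to the horse. Lightly colonized calves could, like the late rats, be classed as negative, lowering estimated carriage in every batch.

Although reputed to need CO₂ and supplements, *H. somni* can increase in this broth. Limited evidence puts its peak near 14 hours, against a plateau at 8 for *Mannheimia haemolytica*. Reserve the first run for known-positive and known-negative swabs, pelleting 1 mL at zero and every two hours from 8 to at least 16. Plot *H. somni* separately for each group, and choose the hour when positives are highest and clear of negatives. Provisionally book ten overnight batches, from 6 p.m. to 8 a.m.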